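A centimetre of catheter, left under a mouse's skin, becomes stoppered with tissue and immune cells. I read today that bacteria inside can then survive an effective antibiotic, probably because little drug gets in. Slitting the tube before implantation can reveal the activity. So apparent resistance may describe the route rather than the cells. I should think about next week's imaging.

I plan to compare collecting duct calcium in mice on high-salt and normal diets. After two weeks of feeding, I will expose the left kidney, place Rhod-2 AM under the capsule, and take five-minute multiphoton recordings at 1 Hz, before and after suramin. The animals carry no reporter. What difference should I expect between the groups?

I too am counting on a molecule to find its own way into an enclosed space, and if it doesn't, the occupants will seem unreactive. For antibiotic, read dye, and for sheltered bacteria, read duct cells. I should expect no difference, because subcapsular injection labels proximal tubules and almost entirely misses ducts. I would wrongly write off both salt and suramin. An export inhibitor doesn't help, so access is the likely, though unproven, explanation.

I can't slit the ducts, but I can micropuncture a distal tubule or the interstitium beside it. I'll pilot about 10 µM, wait 30 minutes, and inspect duct cytoplasm. Some loaded cells should then show roughly threefold peaks without treatment, probably driven by flow. I'll keep equal recording windows, add vehicle controls, and track luminal diameter before attributing anything directly to salt or suramin.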